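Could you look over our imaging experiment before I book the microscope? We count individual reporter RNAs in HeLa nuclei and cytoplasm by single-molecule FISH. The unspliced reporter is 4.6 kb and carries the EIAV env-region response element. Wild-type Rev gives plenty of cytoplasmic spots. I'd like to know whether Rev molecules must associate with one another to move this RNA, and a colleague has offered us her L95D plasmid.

The usual approach is to compare L95D with wild type and blame any lost cytoplasmic spots on failed multimerization. However, L95D also fails to localize properly to the nucleus. It would empty the cytoplasm of spots even for an RNA that needs little Rev self-association, and counting single molecules cannot separate those explanations.

1. Modify the plasmid first. Insert an SV40 nuclear localization signal (NLS) at the C-terminus, ahead of the stop codon. This partly restores localization while leaving multimerization severely impaired. Also make E109K, which localizes normally but keeps some self-association. If you can build only one, E109K gives the cleaner attribution for an RNA this long.

2. Stain for each protein in your HeLa cells to confirm nuclear entry. Check for reduced self-association by proximity ligation between differently tagged copies.

3. Image short and long Rev-dependent controls. The mutant should export the short one and struggle with the long one. Failure with both suggests a general defect. If possible, include wild-type Rev with the same NLS.

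4. Titrate Rev, with wild-type and no-Rev wells for every transcript. Record cytoplasmic, nuclear and total spots per cell. Unexported RNA probably decays, so a compartment ratio alone can hide part of the defect.

5. Conclude dependence only if your reporter suffers clearly more than the short control. L95D-NLS falls somewhat below wild type even on short RNAs.

6. Restrict that conclusion to this transcript, since dependence tends to rise with length, including retained introns. To examine length, build longer versions with the same protein product and single functional response element.

The evidence rests on two mutants, mostly overexpressed in cultured cells, so let your controls establish that they behave as expected in your imaging assay. Added sequence may also bring inhibitory elements, and preserved export would not prove that Rev works as a monomer.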